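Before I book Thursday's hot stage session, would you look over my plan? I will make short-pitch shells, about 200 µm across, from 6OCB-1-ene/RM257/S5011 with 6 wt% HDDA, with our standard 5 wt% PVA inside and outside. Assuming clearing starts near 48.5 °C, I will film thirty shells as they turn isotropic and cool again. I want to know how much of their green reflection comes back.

Change the PVA first. In the usual 87–89% hydrolyzed grade, these shells survive heating but burst within seconds of cooling back from isotropic. At 98% hydrolysis or above, they stay intact. Expect the green to return with an irregular texture, and few or no focal conic domains near clearing.

On Wednesday, dissolve 98% hydrolyzed PVA (13–23 kg/mol) in hot water at 5 wt% for both aqueous phases. Make the shells near 38 °C and anneal them there for about 12 hours. On Thursday, approach 50 °C slowly, then cool at 3 °C/min to 25 °C.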